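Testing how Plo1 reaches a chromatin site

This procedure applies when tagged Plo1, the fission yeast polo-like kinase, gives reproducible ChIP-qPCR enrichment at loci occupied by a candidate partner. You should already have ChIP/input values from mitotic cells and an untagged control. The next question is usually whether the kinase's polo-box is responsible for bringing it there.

1. Build both a cleft allele and a phosphate-pincer allele, aligning to Cdc5 W517F/V518A/L530A and H641A/K643M respectively. The customary pincer mutant can make essential docking look optional: in Cdc5 it leaves half or more of the cohesin-site signal, whereas the cleft mutant leaves almost none. That pattern is established for only one kinase and partner, so compare both in Plo1.
2. Express each tagged allele from its native promoter with a repressible wild-type copy present, because mutants may not support growth. Repress before mitosis and harvest at matched stages.
3. Calculate (mutant − untagged)/(wild type − untagged) from ChIP/input at several strong loci, so that background is not counted as binding.
4. Compare protein levels, because instability also lowers signal.
5. Change the partner's candidate serines and threonines to alanine in groups, including non-Cdk sites, and verify that it stays on chromatin. This tests docking without risking the kinase's folding.
6. Read the alleles together. If both lose signal, the pincer suffices here. If only the pincer mutant retains it, do not infer another recruitment route.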